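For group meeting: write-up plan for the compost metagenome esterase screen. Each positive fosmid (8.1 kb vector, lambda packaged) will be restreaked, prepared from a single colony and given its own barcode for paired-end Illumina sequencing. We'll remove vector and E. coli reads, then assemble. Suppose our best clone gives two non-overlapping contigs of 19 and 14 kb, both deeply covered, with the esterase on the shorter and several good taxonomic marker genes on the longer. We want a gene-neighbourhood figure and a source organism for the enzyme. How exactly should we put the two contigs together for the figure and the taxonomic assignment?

Could these contigs be two independent fosmids? I doubt it. Lambda packages roughly 38 to 52 kb. With vector, they would measure only 27 and 22 kb. Restreaking and individual barcodes also make a mixture unlikely.

Do they fit one ordinary clone? Yes, 33 kb plus vector gives about 41 kb. But why would a deeply covered insert break in two? Removing one vector from a circle should leave one linear piece. A repeat could split it. So could discarding reads from an E. coli insertion sequence or a conserved gene.

Could the break be a second vector copy? I get 49.2 kb for both contigs plus two vectors. That also fits in a phage head. Two unrelated fragments could then travel together, each flanked by vector. Filtering would leave exactly two clean, deep contigs. I can't say this is the likeliest explanation, but it would make the markers irrelevant to the esterase.

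Can the existing data separate these cases? They should. In the unfiltered reads, an ordinary clone has two junctions between vector and insert. The double arrangement has four, with vector at about twice the insert depth. Similar GC content would not settle it.

So how would I put them together? I would keep them apart until I had reassembled the unfiltered reads and inspected all four ends. If only one end of each meets vector, I would place those ends outermost. I would join the inner ends only where reads bridge them, and otherwise mark a gap. If all four meet vector, I would treat them as unrelated fragments.

My default figure would show the 14 kb contig alone. I would classify it from its own genes, probably only to a broad rank. I would transfer the longer contig's taxonomy only after showing a continuous, vector-free link, with compatible gene affinities on both sides.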